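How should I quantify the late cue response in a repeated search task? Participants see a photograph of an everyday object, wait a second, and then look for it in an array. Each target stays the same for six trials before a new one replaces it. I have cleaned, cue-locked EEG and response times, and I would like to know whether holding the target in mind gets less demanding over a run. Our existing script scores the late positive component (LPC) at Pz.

Check which component you have before running that script. The LPC declines with repetition for simple shapes, but photographs can fill its window with a frontocentral negative slow wave. As that shrinks, voltage rises, which an LPC reading mistakes for growing effort. Pz alone may miss it.

Use averaged mastoids and a 200 ms pre-cue baseline. Collapse across repetitions, plot Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity supports an LPC, while a sustained frontocentral negativity supports the slow wave.

For the latter, take each person's signed mean at Cz over 475–700 ms per presentation and run a Greenhouse–Geisser-corrected ANOVA. Subtract the first presentation from the mean of the later ones. A positive difference means a smaller component. Score the N2 (200–250 ms) and N400 (350–450 ms) separately, since novelty and familiarity also change.

The slow-wave interpretation rests on limited evidence, so check that responses speed up and contralateral delay activity shrinks before claiming reduced memory demand.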